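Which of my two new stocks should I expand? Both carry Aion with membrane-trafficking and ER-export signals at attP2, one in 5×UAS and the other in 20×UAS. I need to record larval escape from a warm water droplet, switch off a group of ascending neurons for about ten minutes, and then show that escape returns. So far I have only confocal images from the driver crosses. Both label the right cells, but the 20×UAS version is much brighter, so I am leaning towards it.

Test escape in both crosses before either sees activating light. Rear them in darkness with retinal, and compare them blind with parental controls and siblings raised without retinal.

Brightness cannot make this choice for you. With those trafficking signals, modest expression can be enough to silence, while heavy expression can disturb the behaviour you need intact at the start and finish. I would expect to keep 5×UAS, although that expectation rests on one opsin in one circuit. If a cross escapes poorly, rule out light leaks and move to lower expression, however well it responds to illumination.

For each cross that passes, deliver 0.08 mW/cm² at 460 nm for half a minute. Test different larvae immediately and at ten minutes. Give another group an immediate reset at 595 nm and 7 mW/cm².

Expand the weaker line if it starts normally, escapes clearly less at both times, and recovers after the reset. Some residual escape is expected. Choose 20×UAS only if the weaker line silences inadequately and the stronger one also passes the dark test.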